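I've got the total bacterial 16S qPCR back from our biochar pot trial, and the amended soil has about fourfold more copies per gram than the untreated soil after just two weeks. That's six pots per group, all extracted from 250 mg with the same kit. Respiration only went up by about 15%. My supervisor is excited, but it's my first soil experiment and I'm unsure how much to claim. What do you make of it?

I wouldn't claim fourfold more bacteria yet. Growth is possible, but with respiration up only 15%, first rule out a measurement effect. Biochar can bind humic inhibitors and alter DNA recovery, so the untreated soil may simply be reading low.

Rerun both groups at 1:10 and 1:100. Each tenfold dilution should add about 3.3 cycles, and if the gap between groups shrinks, inhibition contributed. Then add a known amount of foreign cells or DNA to both soils before extraction to compare recovery. Express copies per gram of dry soil, and analyse log values with pots as replicates.

If the difference survives, report higher 16S gene abundance, since fast growers carry more copies per cell. PLFA would give independent support for increased biomass.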